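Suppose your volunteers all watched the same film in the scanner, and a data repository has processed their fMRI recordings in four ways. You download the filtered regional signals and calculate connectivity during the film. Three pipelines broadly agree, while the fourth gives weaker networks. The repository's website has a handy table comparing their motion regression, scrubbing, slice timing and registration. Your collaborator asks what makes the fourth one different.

Most of us would start ranking the rows of that table. But a step can be documented without ever running. In the ABIDE resting-state release, NIAK's supposedly filtered series are identical to its unfiltered ones, and the other three pipelines are properly band-passed. Compare those, and you change pipeline and filtering together.

So begin by fetching both variants from every pipeline, for the same people and atlas. Subtract them and take each person's maximum absolute difference. Zero tells you the option was inert.

Were those twins both filtered, or neither? Plot their power spectra, using each site's repetition time. With a 0.01–0.1 Hz band, power should collapse above 0.1 Hz. Don't trust the bottom end, which drift removal also empties.

Now put everyone on equal terms. Use unfiltered data throughout, or filter it all yourself in one way. Transform correlations with z = arctanh(r), and calculate each person's pipeline gap in each network, before and after. The change estimates what the mismatch contributed.

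For a bigger comparison, model each edge using pipeline, filter, atlas and their interactions, with random intercepts for site and subject within site. Fit it again without the suspect pipeline, because duplicates water down the filter effect and manufacture an interaction.

Next, keeping the atlas fixed, take mean within-network correlation minus mean between-network correlation. If you get almost nothing, inspect region ordering and alignment before interpreting it.

How much should matching repair? At rest, expect several hundredths in z and slightly sharper networks. That could matter for a modest gap, but is unlikely to close a large one. This guidance rests on little evidence, so measure it for your film.

Finally, tell your collaborator about any verified mismatch and its contribution first. The table's entries remain hypotheses until you vary them singly, which is your immediate next move if the spectra already match. And check afresh with each release, since one faulty export doesn't condemn the software.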